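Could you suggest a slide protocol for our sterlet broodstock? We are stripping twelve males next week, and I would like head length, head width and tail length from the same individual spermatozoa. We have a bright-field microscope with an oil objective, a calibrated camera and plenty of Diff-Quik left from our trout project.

I would order Spermac. In Russian sturgeon, Diff-Quik enlarges even fixed heads, while dips short enough to spare them barely show tails. Sterlet may differ, so begin with a few slides.

1. Fix smears in Spermac fixative for 5 minutes.
2. Dry them for 15 minutes at 37 °C.
3. Give them 1 minute each in A, B and C, with a tap-water wash after each.
4. Air-dry and photograph at 1000×.

If heads match those of unstained sterlet cells and tail tips are visible, go on to measure about 30 cells per male.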